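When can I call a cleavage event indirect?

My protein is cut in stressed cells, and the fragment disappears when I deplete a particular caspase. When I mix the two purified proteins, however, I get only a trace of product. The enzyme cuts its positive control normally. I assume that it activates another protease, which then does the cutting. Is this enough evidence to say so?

The usual test is to raise enzyme dose and incubation time in one buffer near pH 7.4, but that leaves the reaction conditions untested. Stressed cells can acidify, and a positive control does not show that the buffer suits your protein.

Gasdermin E illustrates the risk. Caspase-8 cleaves it poorly in standard buffer, which suggests that caspase-3 must act in between. At pH 6.5, however, caspase-8 is much better at cutting their shared site, Asp270, and it apparently bypasses caspase-3 in acidified cells. The evidence is narrow, so test your own pair without assuming it prefers acid.

Set up otherwise identical reactions at pH 7.4, 7.0 and 6.5, with 2 µM substrate and 100 nM enzyme. Give each an enzyme-free partner to reveal contaminating proteases. Compare the fraction cut at 0, 30 and 120 minutes. Any product at pH 6.5 should vanish with an inhibitor or a cleavage-site mutation.

Finally, match the assay to the pH measured inside your stressed cells, and deplete the suspected intermediate protease. If cleavage remains weak, report that with the pH range tested.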